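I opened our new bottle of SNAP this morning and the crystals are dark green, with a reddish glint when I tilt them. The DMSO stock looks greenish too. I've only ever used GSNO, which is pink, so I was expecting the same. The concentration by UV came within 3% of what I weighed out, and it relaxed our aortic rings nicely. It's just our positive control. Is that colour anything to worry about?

No, that is how SNAP should look. It is a tertiary nitrosothiol, and these are typically green, often with red reflections in the crystals, whereas primary ones such as GSNO are pink or red. The greenish DMSO stock is normal too, and your UV result and ring responses confirm that the material is good, so carry on using it. Keep the bottle dry and dark at −20 °C, and let it reach room temperature before opening to keep condensation out.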